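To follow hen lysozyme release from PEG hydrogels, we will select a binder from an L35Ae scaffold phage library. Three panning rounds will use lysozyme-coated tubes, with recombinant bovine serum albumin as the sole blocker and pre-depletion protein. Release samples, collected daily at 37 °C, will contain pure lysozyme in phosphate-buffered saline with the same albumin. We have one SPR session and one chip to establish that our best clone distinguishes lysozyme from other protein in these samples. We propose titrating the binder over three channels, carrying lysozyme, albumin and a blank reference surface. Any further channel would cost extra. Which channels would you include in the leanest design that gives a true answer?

Start by listing what the binder will actually meet. Your release samples contain two proteins, lysozyme and albumin, so the specificity claim only needs to cover those two. The lysozyme channel shows whether the clone binds its target, and the blank lets you subtract buffer effects and see sticking to the chip itself.

Albumin earns its channel because it was present during panning. Pre-depletion reduces the chance of recovering albumin binders, but does not eliminate it, and a clone can bind both proteins. Albumin may also greatly outnumber lysozyme in the samples, so even modest binding could matter. Titrating the same binder concentrations across both surfaces tests this directly. Because albumin is about four and a half times heavier, responses are compared with each surface's expected binding capacity, as in any SPR analysis.

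You might be tempted to add a relative of lysozyme, such as alpha-lactalbumin, or another positively charged protein. These would tell you whether the clone recognises related folds or simply favours positive charge. That would matter in milk or serum, but neither competitor exists in your samples. Even a binder helped by charge can distinguish the two proteins you have.

What about the hydrogel and the warm incubation? Shed PEG is not a protein, so it falls outside this specificity question. Lysozyme is also quite stable at 37 °C, and daily sampling into a defined buffer introduces no new protein that needs its own surface.

Keep the three channels you proposed: lysozyme, the same recombinant albumin, and the blank reference. Titrate the binder across all three. I am confident this is the leanest design that will show whether your clone distinguishes lysozyme from the other protein in these samples.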